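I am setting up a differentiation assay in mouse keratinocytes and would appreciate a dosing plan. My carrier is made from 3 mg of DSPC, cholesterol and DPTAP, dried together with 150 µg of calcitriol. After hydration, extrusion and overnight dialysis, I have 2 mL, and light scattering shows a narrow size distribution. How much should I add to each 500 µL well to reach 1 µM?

Change the main lipid before you plate cells. With DSPC and cholesterol, expect only about 2% of the drug to remain, whereas unsaturated DOPC keeps about 60%. Exchanging DPTAP for an anionic lipid will not fix this, and neither light scattering nor zeta potential will reveal it.

Estimate the stock in µM as 2.4 × micrograms added × fraction retained / millilitres recovered. Complete loading would give 180 µM, but you probably have about 3.6 µM, which would take up over a quarter of each well. DOPC should give roughly 110 µM, requiring under 5 µL.

Unless you need a rigid membrane, remake the batch with DOPC. Keep samples before extrusion and after dialysis, and quantify drug and lipid by reversed-phase chromatography. Compare their volume-corrected recoveries to separate poor loading from vesicle loss. This check matters because the percentages come from one laboratory and may shift with your recipe.

The volume per well in µL is then 500 divided by the measured stock concentration in µM. Include free calcitriol and lipid-matched empty vesicles, and reassay after storage.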